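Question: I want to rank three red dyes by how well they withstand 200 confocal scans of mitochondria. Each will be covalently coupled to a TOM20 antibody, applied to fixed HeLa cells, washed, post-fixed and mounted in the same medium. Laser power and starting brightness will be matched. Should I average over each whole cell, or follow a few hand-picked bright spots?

Best answer: A cell outline collects light from much more than the structure you care about. That causes trouble when a label can leave its target and go on shining nearby. In live cells, illumination can drive dyes such as MitoTracker Red out of mitochondria and into the endoplasmic reticulum, so the cell stays bright while useful signal disappears.

For that to happen, though, the dye must be free to move. Yours are bonded to antibodies that are themselves crosslinked into a fixed specimen, so dimming of the cell reflects dimming of the original stain.

Use the whole-cell average, which spares you an arbitrary choice of spots. Subtract cell-free background, divide by the first scan, and compare the curves.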